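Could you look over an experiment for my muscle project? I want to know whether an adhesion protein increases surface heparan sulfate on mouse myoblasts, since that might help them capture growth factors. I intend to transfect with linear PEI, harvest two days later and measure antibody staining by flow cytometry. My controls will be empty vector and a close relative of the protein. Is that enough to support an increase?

Both of your controls receive PEI, a polycation that binds the very molecule you are measuring. PEI transfection lowers surface heparan sulfate staining in human HEK293T cells, where a protein that only offsets the drop would outscore both vector and a related protein. Whether mouse myoblasts share this response is an open question, so your design needs to show their normal level.

Move all three plasmids to Lipofectamine and add a dish of untreated myoblasts. Measure expression in spare samples. Label cells in PBS with 1% BSA using 10E4 at 10 μg/mL for 30 minutes at 4 °C, followed by FITC anti-mouse IgM. Run secondary-only controls and acquire at least 20,000 live cells per tube.

Compare vector with untreated cells to see whether delivery costs your myoblasts any signal. Going by bench observations in the human line, the two should agree. Proceed to growth factor capture if your protein lifts staining above both in this PEI-free run.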